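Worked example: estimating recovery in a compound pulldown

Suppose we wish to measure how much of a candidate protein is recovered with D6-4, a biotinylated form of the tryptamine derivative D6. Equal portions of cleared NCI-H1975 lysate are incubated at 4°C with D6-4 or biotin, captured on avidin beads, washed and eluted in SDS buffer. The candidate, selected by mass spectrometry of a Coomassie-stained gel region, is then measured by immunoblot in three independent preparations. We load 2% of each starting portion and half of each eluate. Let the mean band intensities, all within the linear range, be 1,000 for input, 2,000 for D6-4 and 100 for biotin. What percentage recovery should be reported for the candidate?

Let's first put the three bands on the same footing, because the lanes hold different fractions of their samples. The input lane contains 2% of a starting portion and reads 1,000, so the whole portion corresponds to 1,000 divided by 0.02, or 50,000 units. We loaded half of each eluate, so the complete D6-4 eluate contains 4,000 units and the complete biotin eluate contains 200. The portions were equal and the signals are in the linear range, so we can compare these totals directly.

Now we should ask whether the candidate is sticking to biotin, avidin or the beads rather than to the compound. That can certainly happen, and SDS would release such material along with everything else. But our biotin control contains those same surfaces and goes through the same washes and elution. It recovers 200 out of 50,000, or 0.4%, against 4,000 out of 50,000, or 8%, with D6-4. Background would have to be about twenty times what we measured to account for the result. As it stands, it contributes only a twentieth of the signal, so we can subtract it and move on.

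We might also wonder whether the candidate recognises the linker or arrives through a partner protein. Competition with free D6 and a binding test with purified protein would matter if we were claiming a direct D6 target. Neither possibility changes how much protein this probe recovers, which is the quantity we were asked for.

So we take 4,000 minus 200, divide by 50,000 and multiply by 100. We should report a background-corrected recovery of 7.6% of input, noting that the uncorrected recovery is 8.0% with D6-4 and 0.4% with biotin.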